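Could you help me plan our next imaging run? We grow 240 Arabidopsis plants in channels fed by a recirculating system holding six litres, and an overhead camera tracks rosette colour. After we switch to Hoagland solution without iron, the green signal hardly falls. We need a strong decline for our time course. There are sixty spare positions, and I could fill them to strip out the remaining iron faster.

Leave those positions empty and enlarge the reservoir. Each plant currently has 25 ml. Chlorosis appears to depend partly on manganese and zinc taken up by the activated iron transport system, so adding plants spreads those metals thinner and favours green rosettes.

Provide at least 24 litres for 240 plants, or run sixty plants on that volume for the strongest yellowing. Keep both metals at normal Hoagland concentrations, and give iron-fed controls equal volume per plant. Confirm the improvement on your rig with a short pilot, checking the images against extracted chlorophyll.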